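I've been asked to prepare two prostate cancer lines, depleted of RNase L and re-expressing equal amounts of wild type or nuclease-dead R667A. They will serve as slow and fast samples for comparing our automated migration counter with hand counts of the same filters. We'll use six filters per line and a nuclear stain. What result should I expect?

A lone disabling mutation makes me pause, since functions that share structure can be lost together. HIV integrase mutants chosen for lost RNA binding also lose a host partner. R667A may have such a second defect, because it fails to restrain migration where the inactive activator-contact mutant Y312A succeeds.

But that misleads only when someone assigns the difference to catalysis. We are comparing two ways of counting the same filters, and the reason a cell crossed cannot affect whether the counts agree.

I'll expect roughly one and a half to two times as much migration with R667A, and let the hand counts establish the actual gap. Mutants inactivated by other routes would add nothing here, so I'll make the two lines as requested.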